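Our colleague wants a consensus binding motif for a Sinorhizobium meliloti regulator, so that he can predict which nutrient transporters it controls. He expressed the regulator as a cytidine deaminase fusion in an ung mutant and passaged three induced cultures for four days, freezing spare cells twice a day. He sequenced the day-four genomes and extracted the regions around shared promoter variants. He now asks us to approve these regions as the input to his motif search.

The motif will depend on which sites were still detectable at harvest, so he needs to check that choice first. He has assumed that permanent edits make the oldest culture the richest. In fact, edited fractions can be greatest near 24 hours and then shrink at many promoters together, probably as fitter lineages take over. By day four, real sites may have slipped below his calling threshold, leaving a poorly supported motif and an incomplete transporter list.

His frozen cells can settle this. He should Sanger sequence a few strong and weak known targets across the series and plot each promoter's most edited position. The best time has to be established for his strain.

He should then sequence all three cultures from that time at about 100-fold coverage, retain shared C-to-T and G-to-A variants, and remove those present in parent, empty-vector and deaminase-only controls. The motif search should use 100 bases on either side of the remaining promoter edits. Predicted transporter promoters will still need binding assays, and an unedited promoter may nevertheless be bound.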